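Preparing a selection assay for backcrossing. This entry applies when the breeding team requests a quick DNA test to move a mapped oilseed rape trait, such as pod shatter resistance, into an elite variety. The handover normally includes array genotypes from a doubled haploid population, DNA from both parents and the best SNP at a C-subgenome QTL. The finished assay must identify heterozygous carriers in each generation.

1. Recover the SNP's rejected neighbours. Shared failures in one parent and the same half of the progeny suggest a missing segment. The SNP itself may segregate normally, possibly by detecting the A homoeologue.

2. Sequence a parental amplicon common to A and C, because diagnostic bases showing only A support C loss.

3. Convert the SNP if both copies are present. Otherwise, locate and confirm the rearrangement's junctions and target one, since the supposed second allele may not exist.

4. Validate on known heterozygotes, because doubled haploids cannot show how these will score.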